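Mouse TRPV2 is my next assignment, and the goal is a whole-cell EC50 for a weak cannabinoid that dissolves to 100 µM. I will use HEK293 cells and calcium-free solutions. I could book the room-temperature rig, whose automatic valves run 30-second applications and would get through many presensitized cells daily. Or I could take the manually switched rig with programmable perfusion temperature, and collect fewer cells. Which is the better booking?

The first rig gets its throughput by allowing little time per measurement. That is a bargain only when the thing measured settles quickly. Otherwise each value is a snapshot of a transition, and a curve through those values partly describes the experimenter's pace.

The rat channel gives me grounds for caution. Its response to a weak cannabinoid can be far from complete after minutes at 25 °C, even when prior heating has greatly enlarged it. With the mechanism unknown, I can only suspect the same of the mouse channel. If it holds, the automatic rig would give me many underestimated currents and an unreliable EC50, with no room to raise the dose.

I will book the second rig, where I can both check and act. First I will watch a long application at 25 °C in a primed cell. If priming leaves the response too slow, I will adopt the rat procedure: one ramp to about 60 °C at 5 °C/s without agonist, then the whole series at a constant 42 °C. Those temperatures may not transfer, so I must confirm that the ramp activates mouse TRPV2 and that 42 °C remains subthreshold, with a stable baseline. Then I will apply 10, 30, 60 and 100 µM, each until the current stops changing, recording only one cell from each coverslip.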